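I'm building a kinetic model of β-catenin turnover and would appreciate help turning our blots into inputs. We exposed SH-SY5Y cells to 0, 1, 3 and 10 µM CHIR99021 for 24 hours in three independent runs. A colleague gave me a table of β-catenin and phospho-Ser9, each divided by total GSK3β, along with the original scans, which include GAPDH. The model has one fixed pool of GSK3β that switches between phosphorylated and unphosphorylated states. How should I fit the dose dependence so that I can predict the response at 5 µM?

Rebuild the table before fitting, and let the size of the GSK3β pool vary. CHIR99021 can diminish the amount of this kinase in addition to blocking it, including at your top dose in this cell line. Any such loss inflates both of your columns. A model with a fixed pool would then explain missing protein as extra phosphoprotein and exaggerate β-catenin accumulation.

1. Return to the scans and measure β-catenin, phospho-Ser9, total GSK3β and GAPDH individually, using unsaturated images.

2. Inspect GAPDH for comparable loading. Where all signals are weak together, resolve possible loading, transfer or degradation problems first. Keep lanes in which GSK3β is low but GAPDH is steady.

3. For every target and dose, compute F = (band/GAPDH at that dose) ÷ (band/GAPDH at zero dose in the same run).

4. Verify that each run responded by looking for a β-catenin increase beyond the spread of vehicle replicates, ideally supported by AXIN2 induction. Neither matching GSK3β nor increased phospho-Ser9 should be a condition for inclusion.

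5. Plot the three F values against dose. As an arithmetic example, a phospho value of 1 and a total of 0.8 yield a ratio of 1.25, although the amount of phosphorylated protein has not moved. Display both curves wherever you show their ratio.

6. Set the pool at each dose to its baseline multiplied by the measured F for total GSK3β. Use your own measurements, because no standard size of decline is established and the lower doses may behave differently. The mechanism is also unsettled, so avoid assigning it to degradation or synthesis.

7. Represent direct inhibition separately from Ser9 phosphorylation, which the compound does not require. Fit to the GAPDH-normalized β-catenin and phospho values.

8. Interpolate the pool size at 5 µM, make your prediction, and check it with fresh cultures. Restrict it to 24 hours, since these blots cannot tell you what happens during brief exposures.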